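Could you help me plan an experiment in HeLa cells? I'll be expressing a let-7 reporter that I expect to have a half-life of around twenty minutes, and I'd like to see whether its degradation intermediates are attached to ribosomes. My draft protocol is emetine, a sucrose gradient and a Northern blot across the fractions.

Your lanes will sample a pool that transcription keeps refilling with intact RNA. For an unstable reporter in fly S2 cells, emetine alone shows intermediates faintly, while briefly halting transcription first makes them conspicuous. That needs testing in HeLa.

Try twenty minutes of 5 µg/mL actinomycin D or vehicle, then ten of 100 µg/mL emetine, whose own contribution to the fragments is unresolved. Check polysomes against untreated cells, probe both coding-region ends separately, and include mutated let-7 sites. Unless vehicle already gives clear fragments, keep the pretreatment if it reproducibly raises the fragment-to-full-length ratio.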